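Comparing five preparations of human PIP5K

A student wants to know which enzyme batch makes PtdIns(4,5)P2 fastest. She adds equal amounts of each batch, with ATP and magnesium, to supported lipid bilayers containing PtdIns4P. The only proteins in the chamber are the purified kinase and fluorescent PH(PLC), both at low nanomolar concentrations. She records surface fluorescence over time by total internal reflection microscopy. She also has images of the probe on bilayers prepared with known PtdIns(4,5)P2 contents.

Start with what produces the signal. The kinase makes lipid, the probe binds the accessible part of that lipid, and the microscope detects bound probe.

Let L be the accessible lipid density and P the free probe concentration. When binding equilibrates quickly and the probe occupies few of the lipids, bound probe is approximately L × P/Kd, where Kd is the dissociation constant. With P effectively constant, fluorescence follows F = F0 + aL, where F0 is background and a is a calibration slope.

The next step requires accessible lipid to track total product. That link cannot be assumed in Arabidopsis roots, where PH(PLC) can stay cytosolic despite a large kinase-driven increase. Competing proteins and fast turnover are the proposed explanations, and lines must be sorted there by direct lipid measurement.

This chamber contains only dilute kinase and probe. It has no cellular pool of competitors to hide the product and no phosphatase or lipase to remove it. Fluorescence can therefore be read in the usual way, giving L = (F − F0)/a and a production rate of v = (dF/dt)/a.

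1. Plot fluorescence against the known lipid contents, using standards imaged with the same buffer, probe concentration and settings. Fit F0 and a over the linear range.
2. Record a chamber without ATP to check for drift, and use a standard bilayer to check for bleaching.
3. Convert each reaction trace to PtdIns(4,5)P2 content, staying within the calibrated range.
4. Fit the slope over the same early range of product for every batch, since the rate can change as the reaction proceeds.
5. Repeat on independent bilayers and rank the batches by mean rate.

A flat trace here means that little product was made, provided the probe binds the standards normally. The student can choose her batch from these recordings without extracting lipids.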